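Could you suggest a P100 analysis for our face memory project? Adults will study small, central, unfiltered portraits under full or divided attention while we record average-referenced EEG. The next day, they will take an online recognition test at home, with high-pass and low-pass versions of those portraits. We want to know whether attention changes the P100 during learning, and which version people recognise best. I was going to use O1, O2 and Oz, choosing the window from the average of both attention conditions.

The occipital peak in the P100 window can be negative when adults view small, central high-pass faces during average-referenced EEG. Labs differ on this, and on the size and timing of the high-pass P100, so such recordings call for planning on PO7 and PO8 and checking each condition's polarity.

Your filtered portraits appear only in the home test. Every EEG epoch comes from an unfiltered face, so filtering gives you no reason to change electrodes.

Average the clean, baseline-corrected learning trials by participant and attention condition. Take the ordinary look at both waveforms to confirm positive peaks with similar timing. Then use their combined average to choose one window, starting from 60 to 140 ms and widening it for both if a peak meets the edge. Extract amplitude and latency, and compare full with divided attention. Analyse recognition of the filtered versions as a separate behavioural outcome.

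Go ahead with O1, O2 and Oz as you intended.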